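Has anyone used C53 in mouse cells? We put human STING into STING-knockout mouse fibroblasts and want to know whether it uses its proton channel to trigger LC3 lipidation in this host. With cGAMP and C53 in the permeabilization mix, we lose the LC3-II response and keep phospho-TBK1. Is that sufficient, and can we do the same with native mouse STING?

Mixing the two is common, but it can stop human STING in puncta upstream of the Golgi. TBK1 gets activated there anyway, while most lipidation happens on post-Golgi vesicles. Your result could thus arise without any requirement for the channel. Groups disagree about this transport block, so look for it in your own cells.

Start with half-hourly coverslips over two hours of cGAMP alone, stained for STING, GM130 and LC3. Plot Golgi-associated STING intensity divided by whole-cell STING intensity, and pick the peak preceding LC3 puncta. Fibroblasts suggest 30–60 minutes, but measure it in your host.

For the real test, permeabilize with digitonin and cGAMP for 5–10 minutes, return to ordinary medium, and supply C53 from that peak until lysis at two hours. Waiting until lipidation is established will make the drug look ineffective. Run your original mix and each compound separately alongside.

Interpret the blot only after confocal images show STING traversing the Golgi despite delayed C53. Other drug effects remain possible. For mouse STING, first establish that C53 inhibits it at all.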